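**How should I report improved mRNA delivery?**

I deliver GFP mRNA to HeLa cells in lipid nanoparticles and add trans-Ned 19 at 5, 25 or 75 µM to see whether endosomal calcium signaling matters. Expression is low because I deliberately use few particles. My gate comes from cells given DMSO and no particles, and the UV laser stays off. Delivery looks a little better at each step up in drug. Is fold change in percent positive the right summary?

**Accepted answer**

Before calculating fold change, you need a separate negative control and gate for each drug concentration. Although trans-Ned 19 is excited at around 350–365 nm, it can appear in the GFP detector with the UV laser switched off. A cell that never translated your mRNA may therefore pass the DMSO gate. The error can grow with dose and recur in every replicate, and weak expression makes it more serious.

First, prepare GFP-negative wells with DMSO and with 5, 25 and 75 µM drug. Ideally, give them particles carrying an mRNA for a nonfluorescent protein. Run fresh GFP wells alongside, with the same incubation and washes.

Second, collect all samples at fixed settings. Keep UV and its channels out of the panel, and look for drug signal in every other detector.

Third, and most importantly, put a cutoff at the 99.5th percentile of each negative sample. Count GFP wells only against the cutoff from their own dose, and calculate your fold changes from those percentages.

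Fourth, if you quote expression levels, subtract the matching negative median using linear values. Cells that really express GFP contain drug too.

Fifth, cross-check with the DMSO gate. At each dose, let p be the fraction passing it in the GFP wells and f the fraction passing it in the negative wells. The true fraction is approximately (p − f)/(1 − f), as long as expressing cells lie above the gate. Expect rough agreement with the third step. If f and p rise equally, delivery may not have improved at all.

Finally, back up any remaining gain with a GFP ELISA and another antagonist, such as BZ194, which takes about ten times the concentration. Monitor cell division too, since the drug can slow it.

This warning rests on one laboratory's observations. Should your negatives stay put across all doses, a shared gate is fine.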